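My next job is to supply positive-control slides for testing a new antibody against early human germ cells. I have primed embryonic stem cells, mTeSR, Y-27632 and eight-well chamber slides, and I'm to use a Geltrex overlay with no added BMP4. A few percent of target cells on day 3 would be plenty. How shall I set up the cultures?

Since these are only controls, I'm inclined to fit the inducing step around ordinary medium changes. But moving a developmental cue can alter which cell types arise, so I can't assume that a convenient schedule merely costs some yield.

My cue is the matrix, and the convenient moment is the morning after plating. An overlay at 24 hours makes epiblast-like or amniotic cysts lacking germ cell-like cells. My positive control would be negative, and we might discard a good antibody.

For reasons still unresolved, the cells I need appear, with amnion-like neighbours, when the overlay goes on early. I'll seed coated chambers at 30,000 cells per cm² and change to 4% Geltrex 2 hours later. Both media must contain 10 µM Y-27632, which comes out 24 hours after seeding, at the first daily overlay renewal. Before handing anything over, I'll confirm TFAP2C, SOX17 and NANOG co-staining in a spare chamber.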